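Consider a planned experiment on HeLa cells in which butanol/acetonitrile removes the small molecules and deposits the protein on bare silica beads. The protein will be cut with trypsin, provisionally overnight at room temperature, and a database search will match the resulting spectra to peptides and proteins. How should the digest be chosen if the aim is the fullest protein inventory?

A protein is identified only through detected peptides. The missed-cleavage rate is the fraction of those peptides containing an uncut site, so unseen proteins enter neither numerator nor denominator. A low rate therefore cannot demonstrate depth. Rank digests by identifications and sequence coverage instead.

On these beads, the rankings disagree. Room-temperature overnight digestion leaves fewer missed cleavages, yet the rapid protocol identifies about 25–30% more proteins, for unknown reasons. Adopt it whole: heat-stable rapid trypsin at 1:25, its supplier's buffer with TCEP and chloroacetamide, and 60 minutes of shaking at 60 °C.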